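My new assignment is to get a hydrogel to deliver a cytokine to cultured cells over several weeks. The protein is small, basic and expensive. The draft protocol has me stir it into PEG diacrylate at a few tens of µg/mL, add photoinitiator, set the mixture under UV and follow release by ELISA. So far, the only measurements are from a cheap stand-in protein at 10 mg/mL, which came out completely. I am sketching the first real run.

The stand-in was hundreds of times more concentrated than the cytokine will be, and that matters in a radical cure. If radicals spoil or bind a small, limited amount of protein, an abundant one looks fine while a scarce one all but vanishes. That explanation is unproven, but I should be prepared for the draft to yield almost no detectable cytokine. I will make the gel first and let the protein diffuse in later.

To prepare it, I will dissolve Irgacure 2959 at 0.5% w/v in PBS at 70 °C, away from light. Once it cools, I will add 4 kDa PEG diacrylate to 10% and 3-sulfopropyl acrylate potassium salt to 5%. The latter provides negative sites that hold a basic protein, without which output would drop within days. The blanks get ten minutes at 365 nm with oxygen excluded.

Next, each 100 µL gel needs five days in 5 mL PBS at 37 °C, where it should gain a little over half its weight. I will sterilise it, rinse it three times, and only then give it 500 µL of cytokine at about 2 µg/mL for 24 hours at 37 °C. I must keep the leftover liquid and any rinses. Their cytokine content, subtracted from the amount supplied and corrected against a gel-free tube, tells me the true load.

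For release, I will use 2 mL of medium with serum, collecting and renewing all of it at hours 2, 4 and 6, then daily to day five, then at gaps of two to five days. Adding up concentration times volume and dividing by the load gives the cumulative fraction. If individual samples are too weak for the cells, I will strengthen the soak. If the duration is wrong, I will alter the charged monomer content.

Finally, cells will receive late samples, fresh cytokine at equal concentration, or blank-gel medium, so I can judge activity. The evidence for prolonged delivery covers only IL-4 in collected culture medium, so my own protein needs a pilot at its intended dose.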